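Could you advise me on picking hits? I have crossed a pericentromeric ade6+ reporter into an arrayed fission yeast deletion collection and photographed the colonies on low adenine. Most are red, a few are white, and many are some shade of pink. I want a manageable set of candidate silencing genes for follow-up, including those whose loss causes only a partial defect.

Pin the array onto medium with no adenine and choose by growth. Score each strain as strong, intermediate, slightly above wild type or wild type. Take everything in the top two classes, with no colour requirement or places reserved for pinks.

Colour finds severe defects about equally well, but expect intermediate growers to be roughly four times richer in known silencing genes than intermediate pinks. That estimate rests on limited evidence, so check it in your library by dividing known silencing genes by total strains in each class of each readout.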